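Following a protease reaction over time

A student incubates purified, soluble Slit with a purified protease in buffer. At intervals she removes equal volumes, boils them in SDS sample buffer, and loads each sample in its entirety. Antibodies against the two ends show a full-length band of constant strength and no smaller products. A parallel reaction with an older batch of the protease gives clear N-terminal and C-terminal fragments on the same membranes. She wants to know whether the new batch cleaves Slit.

A missing Slit fragment is hard to interpret when tissue has been extracted and part of the sample thrown away. In fly embryos, results vary between labs for unknown reasons, with the C-terminal piece either evident near 80 kDa without collagenase or scarcely seen until digestion reveals it near 40 kDa. Anyone using embryos should check both sizes, the N-terminal piece, and the discarded fractions in their own hands, since matrix may retain the fragment.

Here, purified proteins react in buffer and each sample goes onto the gel whole. There is no matrix and no discarded pellet. The ordinary reading is therefore correct, and the analysis proceeds as usual.

1. Use the reaction with the older batch to locate the products. Its bands show that both fragments stay on the gel, transfer, and are recognized by the antibodies.
2. Choose an unsaturated exposure, and use a dilution series to confirm that the signals lie in the linear range.
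3. Measure the full-length and product positions in each lane, subtracting local background. Keep the measurements from the two antibodies separate.
4. Calculate the cleaved fraction as fragment / (fragment + full-length). This assumes comparable detection of the two forms, so check that their summed signal stays roughly constant as the older batch converts one into the other.
5. Plot the fraction against time for both batches, comparing them at equal enzyme concentration in the same buffer. A reaction without protease supplies the baseline.

With the new batch, the substrate does not decline and neither product accumulates, while the positive control works. The student should report that this batch produces no detectable cleavage of Slit under these conditions. Her next practical step is to check its concentration and storage history, or to replace it.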